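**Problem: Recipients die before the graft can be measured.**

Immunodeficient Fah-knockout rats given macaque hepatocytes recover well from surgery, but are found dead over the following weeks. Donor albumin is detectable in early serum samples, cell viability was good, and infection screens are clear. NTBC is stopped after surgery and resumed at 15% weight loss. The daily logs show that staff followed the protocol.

Switch to timed rescue, repeating one week of 0.2 mg/L NTBC and four days of 5 mg/L. Start new recipients a week ahead of surgery. Rats can sustain fatal liver damage with little change in weight, and even the reduced dose kills if left open-ended. Hold the seven-day limit however well they look, because nine days risks about half the group. Continue weighing to catch animals needing earlier rescue or euthanasia.

These settings come from limited experience with human grafts. Confirm them beforehand through survival, transaminases and fibrosis in your own untransplanted rats.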